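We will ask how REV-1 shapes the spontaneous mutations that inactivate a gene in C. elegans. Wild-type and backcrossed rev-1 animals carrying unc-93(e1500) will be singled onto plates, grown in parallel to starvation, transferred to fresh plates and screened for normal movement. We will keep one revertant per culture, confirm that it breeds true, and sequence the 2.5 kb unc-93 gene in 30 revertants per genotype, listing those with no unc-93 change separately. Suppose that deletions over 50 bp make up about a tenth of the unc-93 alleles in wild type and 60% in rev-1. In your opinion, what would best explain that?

Consider what a germ cell experiences while the plate is growing. It copies its genome repeatedly, and occasionally a fork meets a spontaneously damaged base. With REV-1 present, translesion synthesis carries replication past it, at worst leaving a substitution. Without REV-1, some gaps persist and become double-strand breaks, which the worm germline readily seals by polymerase theta-mediated end joining, losing a stretch of DNA. Starvation and transfer should add little, because germline proliferation largely stops without food and the revertants you pick will mostly descend from earlier events.

The reporter does favour deletions, since almost any exonic deletion destroys unc-93 while many substitutions are harmless. However, both genotypes pass through the same filter. It inflates the deletion share relative to the whole genome, but to create your difference it would have to act over ten times more strongly in rev-1. There is little reason for that, as null alleles of either kind relieve the same muscle defect, and your question concerns gene inactivation anyway.

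The share could also rise simply because REV-1-dependent substitutions disappear. Going from 10% to 60% raises the odds of a deletion about thirteenfold, so more than 90% of all other inactivating mutations would have to vanish. That is unlikely, because ordinary replication errors and small indels continue without REV-1.

The best explanation is therefore that REV-1 normally prevents deletions by helping replication bypass endogenous lesions, and that in its absence the resulting breaks are repaired by theta-mediated end joining. I would expect deletions mostly of tens to hundreds of base pairs, with very short microhomologies or occasional insertions templated from nearby sequence. Your junction sequences can check this, and loss of that deletion class in a rev-1 polq-1 double mutant would establish the repair route.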